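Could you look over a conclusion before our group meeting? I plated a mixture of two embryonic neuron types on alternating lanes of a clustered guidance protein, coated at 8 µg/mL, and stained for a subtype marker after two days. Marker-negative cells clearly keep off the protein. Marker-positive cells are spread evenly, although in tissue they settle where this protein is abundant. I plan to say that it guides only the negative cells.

Hold that conclusion until you have tried at least 40 µg/mL. A coating strong enough to repel one cell type may be too weak to stop another, and where your positive cells settle makes stopping plausible.

1. Prepare 8 and 40 µg/mL lanes for the same cell suspension. Record the clustering antibody concentration, which need not rise fivefold.
2. Give each dose a tag-only control with equal molarity and antibody.
3. Score the types separately, since opposite responses can cancel. Divide cell density on the protein by the sum of the densities on and off it. Indifference gives 0.5.
4. Keep a dose that reveals both responses, if there are two, while controls stay near 0.5.
5. Film any accumulating cells, because attraction or adhesion could produce the same fixed image. If none accumulate, stain for a downstream signal. A difference between lanes is a reason to go higher.

Fivefold is a starting point with limited evidence behind it, and some stop responses need no increase. The paired doses will test it for your protein.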